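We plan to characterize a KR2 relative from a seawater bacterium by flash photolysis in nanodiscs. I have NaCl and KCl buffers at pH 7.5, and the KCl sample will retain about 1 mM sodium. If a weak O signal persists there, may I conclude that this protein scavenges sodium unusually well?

An O signal arises as molecules accumulate in a late, red-shifted state, and the replacement salt can influence it. In detergent-purified KR2 at pH 7.2 and 1 mM sodium, 110 mM KCl lifts O from barely visible to small, though results vary by lab.

This isn't established for relatives or nanodiscs, so check yours. Record with and without KCl at identical sodium, pH, protein concentration and flash energy, then subtract to find the KCl-dependent share. Treat potassium as a possible substrate, and measure transport before claiming sodium scavenging.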